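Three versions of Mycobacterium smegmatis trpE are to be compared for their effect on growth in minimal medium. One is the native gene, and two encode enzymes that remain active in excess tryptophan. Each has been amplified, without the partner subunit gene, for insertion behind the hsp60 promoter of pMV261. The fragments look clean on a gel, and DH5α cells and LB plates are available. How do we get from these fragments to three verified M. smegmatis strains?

A quick reading of DH5α plates could blame missing variants on bad ligations, or accept a rare, inactivated clone as correct. Consider how a colony arises:

Correct colonies ≈ correct circles × probability of uptake × probability that the recipient grows.

A point mutation barely changes the first two factors. It can bring the third near zero, because hsp60 is active in E. coli and unregulated TrpE could drain chorismate or overproduce anthranilate. Tryptophan in LB cannot restrain a feedback-resistant enzyme, and leaving out its partner is no assurance of inactivity. Picking more colonies leaves that third factor unchanged, so change the recipient.

1. Prepare electrocompetent M. smegmatis and ligate directionally.
2. Desalt the variant ligations and electroporate them directly (0.2 cm cuvette, 2.5 kV, 25 µF, 1,000 Ω).
3. Offset poor transformation by plating everything on 25 µg/mL kanamycin.
4. After three to five days, screen by junction PCR and sequence amplicons spanning promoter and insert.

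Toxicity is inferred, and success in M. smegmatis is an extrapolation. To check, give DH5α a little of each ligation. Recovering only wild type suggests selection against the variants.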